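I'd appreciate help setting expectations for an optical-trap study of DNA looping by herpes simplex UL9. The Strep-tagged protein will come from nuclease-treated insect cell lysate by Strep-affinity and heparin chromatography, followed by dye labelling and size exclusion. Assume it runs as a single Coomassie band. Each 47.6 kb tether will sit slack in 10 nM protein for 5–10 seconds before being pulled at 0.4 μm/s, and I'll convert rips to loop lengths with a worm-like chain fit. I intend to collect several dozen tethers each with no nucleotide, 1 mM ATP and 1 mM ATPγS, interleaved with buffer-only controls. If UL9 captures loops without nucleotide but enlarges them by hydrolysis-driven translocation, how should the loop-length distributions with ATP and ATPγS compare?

Each rip reports the contour length released when a loop opens, at about 0.34 μm per kilobase. With capture alone, that length is set by where two segments of slack DNA happen to meet, giving a broad, right-skewed distribution. Translocation while a second contact stays anchored would add DNA to the loop, by an amount roughly equal to the speed multiplied by the time remaining after capture. ATPγS is hydrolysed poorly, so it should permit capture but little enlargement.

Buffer-only controls cannot tell UL9 from a co-purifying insect protein, so it is fair to ask whether one could be responsible. It would have to survive Strep-affinity, heparin and size-exclusion steps after nuclease treatment had removed the DNA that might carry it along. A single Coomassie band suggests that any one contaminant is at most a few percent, or roughly a few tenths of a nanomolar in your assay. That trace would then have to loop tethers routinely within seconds and be ATP-responsive, outdoing a far more abundant DNA-binding ATPase. This is unlikely enough that I would proceed with the preparation as planned.

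Keep the slack times matched across conditions, and compare medians and cumulative distributions, resampling by tether because rips on one molecule are not independent. Analyse loop number and rupture force separately from length, since nucleotide binding may change how tightly UL9 holds DNA without moving it. The size of the shift will depend on speed and processivity. As a rough illustration, 100 bp per second for five seconds would add 500 bp, or 0.17 μm.

Under your model, ATP should shift the distribution towards longer loops, with a higher median and a longer upper tail, while ATPγS should give shorter loops resembling those formed without nucleotide.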